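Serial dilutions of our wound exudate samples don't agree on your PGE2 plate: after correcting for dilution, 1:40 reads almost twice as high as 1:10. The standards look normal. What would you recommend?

I would dilute further, because this looks like matrix interference that fades with dilution. Exudate is rich in albumin and lipids, which can bind PGE2 or disturb the assay, so the 1:10 result is probably an underestimate and 1:40 may still be low.

Run two or three representative samples in assay buffer at 1:20, 1:40, 1:80 and 1:160, with and without a known PGE2 spike that keeps them on the curve. Choose the lowest dilution at which corrected values agree with the next within about 20% and recovery is 80 to 120%. Use that as your minimum for all samples.

Also check where your existing readings fell. Outside roughly 20 to 80% B/B0, small absorbance errors become large concentration errors. If 1:40 was near the detection limit, it could be the misleading value, and further dilution will make things worse.

If you run out of sensitivity before the values level off, extract the samples. Acidify to about pH 3.5, load onto a conditioned C18 cartridge, wash with water and then hexane, and elute with ethyl acetate containing 1% methanol. Dry under nitrogen and reconstitute in assay buffer, carrying a spiked aliquot through to measure recovery. Persistent disagreement after that calls for LC-MS/MS.

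For future collections, add about 10 µM indomethacin, spin out cells promptly and freeze single-use aliquots at -80°C.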